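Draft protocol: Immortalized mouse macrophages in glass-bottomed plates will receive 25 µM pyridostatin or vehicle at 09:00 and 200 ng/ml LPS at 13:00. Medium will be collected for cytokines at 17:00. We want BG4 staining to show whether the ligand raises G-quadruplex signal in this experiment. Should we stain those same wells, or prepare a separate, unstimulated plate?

Comments: Staining the assay wells means looking for a compound's trace after a second treatment has acted. If the trace is a short-lived state, the combination may remove it. In these macrophages, LPS does erase the rise in BG4 signal, possibly through a shutdown of transcription, when it arrives before or with pyridostatin.

Your timetable, however, gives the ligand a four-hour lead, and an increase established that way survives later LPS. Use the assay wells, which also ties the stain to the cells that made the cytokines.

1. Treat as drafted, matching the vehicle pretreatment.
2. Collect the medium, then fix and stain.
3. Measure BG4 intensity per nucleus.
4. Divide the pyridostatin-then-LPS mean by the vehicle-then-LPS mean in each of three independent experiments, looking for ratios consistently above one.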